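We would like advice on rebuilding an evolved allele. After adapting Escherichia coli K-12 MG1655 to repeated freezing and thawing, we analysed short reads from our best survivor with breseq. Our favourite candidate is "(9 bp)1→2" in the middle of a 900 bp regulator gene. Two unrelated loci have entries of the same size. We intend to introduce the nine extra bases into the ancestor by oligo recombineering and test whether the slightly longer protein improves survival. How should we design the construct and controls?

Establish what the allele is before ordering that oligo, because the longer protein may not exist. MG1655 has active insertion sequences, including IS1, which commonly duplicates 9 bp of its target. The element sits between the copies, beyond the span of a short read, and breseq can report the duplication alone. Seeing the same length at three loci strengthens the suspicion. Adding nine bases could give you a working regulator when the evolved clone has a broken one.

1. Treat all three calls as probable element insertions, and screen the table for other one-to-two duplications matching K-12 target lengths. Merge any associated junctions with their call as one event.
2. Open the reads at each site, including mates and clipped segments. Look for the two flanks joining opposite ends of an element. A real tandem duplication instead gives single reads running from unique sequence through both copies into unique sequence.
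3. Run PCR on evolved and ancestral DNA with unique flanking primers, allowing extension for several kilobases. Expect an element to add about 0.5–2 kb, and occasionally more than 3 kb. Nine bases will scarcely shift the product. This test matters because the reliability of inference from length alone is unknown.
4. Sanger-sequence the product from both ends to identify the element, its orientation and the repeats.
5. Design from that structure. Mutant length equals ancestral length plus element length plus one target, so an element of 770 bp would give 900 + 770 + 9 = 1,679 bp.
6. If an element is present, transfer the whole evolved allele, and build a clean deletion separately to test whether loss of function explains the effect. If the copies are adjacent, your oligo plan stands.

Finally, verify the constructs and measure their survival alongside the ancestor and the evolved clone.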